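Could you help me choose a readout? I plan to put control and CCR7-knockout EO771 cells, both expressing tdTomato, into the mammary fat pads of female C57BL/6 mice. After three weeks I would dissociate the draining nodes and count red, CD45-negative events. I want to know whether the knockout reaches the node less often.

I would change both the readout and the endpoint. In this model, follicular dendritic cells collect tdTomato from poorly and readily spreading tumours alike. They are CD45-negative, so your gate could admit them and hide a knockout effect.

Harvest at equal primary tumour sizes instead of on a fixed day. Stain node sections with CD21/35 for the dendritic networks, IgD for follicles and DAPI for nuclei. Disregard red signal on networks or inside macrophages. This scoring hasn't been tested against flow, but I recommend comparing your groups by intact, nucleated, red-filled cells lacking CD21/35.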